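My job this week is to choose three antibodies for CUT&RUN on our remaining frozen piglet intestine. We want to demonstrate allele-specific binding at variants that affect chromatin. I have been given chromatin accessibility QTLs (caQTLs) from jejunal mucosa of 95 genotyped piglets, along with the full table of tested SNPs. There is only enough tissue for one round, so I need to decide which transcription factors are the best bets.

Mucosa mixes enterocytes, goblet cells, crypt progenitors and immune cells. If I choose antibodies from a motif test across all peaks, I will lean toward ubiquitous proteins, because each lineage factor's signal is diluted by everyone else's regions.

So the shopping list starts with single-cell ATAC from age-matched pig jejunum, which can come from other animals. I will extract each population's accessible regions and compare the caQTLs in them with non-associated SNPs in those very regions. Tissue-wide controls would make normal lineage motif content look like a genetic effect.

After scoring both alleles, I will tabulate altered and unaltered motifs, starting at an absolute difference above 2 and varying it. Fisher's exact tests, corrected over all motifs and populations, will give lineage candidates, and an unsplit test will add broad ones. I should not dismiss a modest p-value based on a few dozen variants.

An antibody makes the list if the affected regions are preferentially open where its target is expressed. For a rare population, I may need to enrich nuclei before measuring binding.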